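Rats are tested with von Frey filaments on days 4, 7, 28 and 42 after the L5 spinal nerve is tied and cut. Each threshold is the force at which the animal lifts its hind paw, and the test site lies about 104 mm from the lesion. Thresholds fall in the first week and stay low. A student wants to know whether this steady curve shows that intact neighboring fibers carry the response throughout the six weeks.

A threshold records when total input becomes sufficient to trigger withdrawal. Equal thresholds can therefore arise from different sets of fibers, and attribution depends on which are connected that day.

That set can change. Severed L5 axons can form a thin, initially translucent bridge around the knot, conducting from the sciatic nerve by two weeks. Taking 4 mm/day as an upper growth rate, paw arrival is about 104/4 = 26 days, though connection may appear by three weeks. Days 4 and 7 should thus reflect spared fibers, while days 28 and 42 are ambiguous. A fixed L4 test site helps, but dermatomes overlap.

It follows that the late route needs its own test. After the final session, inspect the ligature's ventral side microscopically. Then record from centrally cut L5 dorsal root filaments, 30–50 µm thick, while stimulating the sciatic nerve and touching the paw. Absent evoked responses across most of a healthy root support the student's interpretation. Paw-evoked responses mean that both populations must be reported as possible carriers, without proving that regenerated fibers cause withdrawal.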